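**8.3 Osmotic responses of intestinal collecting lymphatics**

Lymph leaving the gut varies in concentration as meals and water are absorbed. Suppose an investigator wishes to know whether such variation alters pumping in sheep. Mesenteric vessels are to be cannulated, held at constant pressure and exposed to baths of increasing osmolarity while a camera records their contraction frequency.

Adding any convenient sugar alcohol is unsafe, because the solute can affect pumping independently of osmolarity. Sorbitol slows excised rat diaphragm lymphatics at constant osmolarity, and 23 mM glucose slows mouse popliteal vessels relative to 5 mM. Whether sheep vessels share these responses is unsettled, so neither solute should be presumed inert.

Begin by comparing frequency in the intended glucose concentration and in about 5 mM. Equilibrate at a level that does not depress the rate, and hold it and the salts fixed throughout the osmotic series.

Mannitol is the first osmolyte to try, but responses to it differ between preparations. Test it at constant osmolarity and non-suppressive glucose against time-matched vessels without it. The period of agreement sets the recording window, which in rat diaphragm is about 20 minutes. Early divergence calls for another dose or osmolyte.

Within the window established for sheep, record a five-minute baseline, apply one osmometer-checked mannitol solution per vessel, and compare peak and late frequency with baseline and time-matched controls.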